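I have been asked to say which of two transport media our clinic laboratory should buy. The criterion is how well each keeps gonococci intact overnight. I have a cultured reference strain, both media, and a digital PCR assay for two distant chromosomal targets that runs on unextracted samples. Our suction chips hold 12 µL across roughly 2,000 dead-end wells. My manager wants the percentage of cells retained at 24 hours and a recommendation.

My recommendation will rest on a ratio of cell counts, so the assay must not destroy cells before counting them. Gonococci can break open in PCR reagents. If I stir them into master mix, their targets can separate into different wells, and I may blame the transport medium. I cannot assume the loss cancels in the ratio, since stored cells may be more fragile than fresh ones. Speed would reduce the exposure without removing it. I need the cells confined before the reagents arrive.

At zero and 24 hours, I will dilute each sample in fresh Graver-Wade medium to about 0.1 cells per well. I will load 2.5 µL by itself, roughly 250 cells, leaving room in the wells. Next comes 8 µL of cell-free PCR mix containing 5 µL of 2x master mix, followed immediately by oil. Cycling begins with 10 minutes at 95°C. Any cell the reagents rupture now leaves both targets together.

For each chip, I will calculate ln[q0/(qA × qB)], where qA and qB are the fractions negative for each target and q0 is the fraction negative for both. That gives cells per well. Multiplying by well count and dilution, then dividing by the suspension volume in those wells, gives concentration. Retention is the final concentration divided by the initial one, times 100.

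Beforehand, I should confirm that the second addition causes no washout and that neither diluted transport medium inhibits PCR. I will compare fresh dilutions with plate counts, remembering that intact cells after storage need not be alive. Supernatants, spun at 1,000 × g for 15 minutes, should give few doubles and similar singles to their suspensions. Surplus singles in a suspension would implicate my handling.

The numerical benefit over very quick premixing is not established, so I will include premixed aliquots to see whether loading changes the ranking.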